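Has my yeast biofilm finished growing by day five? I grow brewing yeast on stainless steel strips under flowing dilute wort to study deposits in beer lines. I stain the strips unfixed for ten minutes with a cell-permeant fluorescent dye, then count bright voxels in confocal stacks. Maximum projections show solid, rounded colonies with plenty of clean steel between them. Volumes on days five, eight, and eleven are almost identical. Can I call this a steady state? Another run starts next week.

You cannot tell yet. A colony stained only on its surface looks solid in projection because its bright cap covers the center. Voxel counting then misses the most material in the largest colonies, which can flatten a growth curve. Clean steel between colonies offers no protection.

Reopen your stacks and view XZ and YZ slices through the biggest colonies from each day, looking for bright rims around dark interiors.

Before the next run, increase staining time or concentration on mature colonies until their centers stop brightening, using sterile steel to check background. Most importantly, reserve part of every strip for an independent measurement. Scrape and rinse a known area, disperse the clumps, and count the yeast. Cells per area equals concentration × suspension volume ÷ scraped area.

If counts climb while volume stays level and colonies look hollow, use the counts for your growth curve and the images for structure. If colonies stain throughout and counts also level off, your steady state is supported.

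Light loss or real cavities can also darken centers, so validate any stronger staining against your counts.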